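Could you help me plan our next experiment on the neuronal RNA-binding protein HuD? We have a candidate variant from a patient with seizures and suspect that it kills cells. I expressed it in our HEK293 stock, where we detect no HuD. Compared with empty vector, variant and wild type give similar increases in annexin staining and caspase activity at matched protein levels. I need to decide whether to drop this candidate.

Keep it until you have checked HuR, a widely expressed HuD paralog. Their overlapping activity might make normal HuD toxic and disguise a harmful variant, although that is conjecture for this pair. If HuR is abundant, give control or HuR siRNA, followed next day by vector, wild type or variant. Verify depletion and equal HuD levels, making sure depleted vector cells stay healthy. Scale each readout to its own siRNA's vector control. A toxic gain of function is supported if knockdown abolishes wild-type toxicity but leaves the variant's intact.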